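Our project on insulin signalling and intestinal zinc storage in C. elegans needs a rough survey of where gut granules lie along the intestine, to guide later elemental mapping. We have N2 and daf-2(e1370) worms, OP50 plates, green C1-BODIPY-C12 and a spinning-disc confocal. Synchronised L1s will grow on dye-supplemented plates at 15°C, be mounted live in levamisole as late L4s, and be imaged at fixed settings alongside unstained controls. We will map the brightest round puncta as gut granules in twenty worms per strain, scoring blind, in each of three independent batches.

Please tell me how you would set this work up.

The step I would question is calling the brightest round puncta gut granules. In wild-type worms fed C1-BODIPY-C12, that is a reasonable shortcut, because these lysosome-related organelles tend to concentrate the dye and outshine the lipid droplets. But the dye is a fatty acid analogue and enters both compartments, so the rule depends on droplets staying dimmer.

Your mutant puts that at risk, since daf-2 changes fat storage and may also change feeding and granule loading. Growth at 15°C softens the phenotype without guaranteeing wild-type metabolism. Brighter droplets or dimmer granules could alter which objects you select, and a map of fat would then send your elemental analysis to the wrong places. I cannot say how much overlap there will be at late L4, but blinding, fixed settings and three batches would all reproduce the error faithfully. Unstained controls show how much green signal comes from the dye, without identifying the organelle holding it.

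The rest worries me much less. Dauer entry should be uncommon at 15°C, and selecting late L4s by stage accommodates slower mutant growth. Levamisole is suitable for brief live imaging, while fixation could disturb the granules. Twenty worms per strain per batch is ample for a rough survey. Granule position will not establish zinc content, but your later mapping addresses that.

I would keep your growth, mounting and sampling scheme and identify gut granules by their own blue autofluorescence, which lipid droplets lack. Take a 405 nm excitation stack, collecting at roughly 430 to 480 nm, before each green stack, using your unstained worms of both strains to set the exposure. Map the blue puncta by fractional distance along the intestine, whatever their green brightness. If the two signals coincide in both strains in the first batch, your original rule is good enough for the remaining two.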